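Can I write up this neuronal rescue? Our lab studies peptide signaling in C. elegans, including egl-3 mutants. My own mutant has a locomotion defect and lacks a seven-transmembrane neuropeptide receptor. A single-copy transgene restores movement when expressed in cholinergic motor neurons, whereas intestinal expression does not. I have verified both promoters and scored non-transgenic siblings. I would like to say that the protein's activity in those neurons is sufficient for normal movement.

Yes, go ahead with that wording. Rescue can mislead about location when the restored protein is a convertase such as EGL-3, which may be secreted and sometimes works from tissues without detectable substrate. Reports of that are mixed, so if you ever rescue the enzyme itself, check several tissues and do tissue-specific knockouts. Your transgene encodes a membrane receptor, which remains with the cells expressing it. With the promoters verified, the standard interpretation applies. Show the transgenic animals beside their siblings and wild type, and report sufficiency in cholinergic motor neurons.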